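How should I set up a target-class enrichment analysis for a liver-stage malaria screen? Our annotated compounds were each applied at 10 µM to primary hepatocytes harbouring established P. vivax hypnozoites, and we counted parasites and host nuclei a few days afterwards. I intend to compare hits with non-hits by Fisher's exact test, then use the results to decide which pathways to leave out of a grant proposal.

Hypnozoite counts fall when damaged parasites are cleared, and toxic doses often stall that clearance. Your non-hits may therefore include selective compounds that were overdosed. Because toxicity can cluster by target class, you could wrongly dismiss an entire pathway.

Before testing enrichment, set aside all compounds with about 20% or more nuclei loss, including those with unchanged parasite numbers. Rerun them ten and a hundred times more dilute, scoring hits only where inhibition repeats with host cells preserved. How many will convert is unknown, and probably few will, but leave their pathways open until you have checked.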